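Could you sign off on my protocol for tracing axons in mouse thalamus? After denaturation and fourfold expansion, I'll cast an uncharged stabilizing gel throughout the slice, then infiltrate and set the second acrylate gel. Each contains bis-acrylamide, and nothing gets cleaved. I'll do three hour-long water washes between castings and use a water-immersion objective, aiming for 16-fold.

The familiar danger is shrinkage in the ionic monomer solution, and your stabilizing gel takes care of that.

I'm less sure about relying on washes to separate successive reactions. Washing removes whatever can diffuse. Anything reactive that is tethered stays behind and takes part in the next step.

In your case it could stitch each new gel to the previous one. That would probably cost some expansion or evenness, making neighbouring axons harder to follow, however clean the wash water is.

So I'd add one treatment, done twice. Bis leaves tethered vinyl groups in both the first gel and the stabilizing gel, and radicals can consume them before the next casting. Use 0.2% APS with 0.2% TEMED in water, with no monomer, rocking for 2.5 hours at 37 °C. Then wash for half an hour at 37 °C and half an hour at room temperature, or residual initiator may set your next solution early. Some recipes manage without this, so carry along an untreated adjacent slice and compare scale and axon continuity.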